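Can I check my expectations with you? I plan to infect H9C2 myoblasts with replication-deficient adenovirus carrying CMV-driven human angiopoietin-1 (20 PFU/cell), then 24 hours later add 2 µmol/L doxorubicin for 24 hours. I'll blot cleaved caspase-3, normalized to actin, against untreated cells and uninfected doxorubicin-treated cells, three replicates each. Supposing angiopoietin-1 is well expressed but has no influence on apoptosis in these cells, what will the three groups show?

The straightforward expectation is a faint or absent cleaved caspase-3 band in untreated cells and a clear increase in both doxorubicin groups. Exposure to 2 µmol/L for 24 hours is a strong apoptotic stimulus for H9C2 cells, and an inactive transgene would leave that response intact.

What could undo this is the vector, since only one group receives it. Adenoviral entry and residual viral gene expression can affect stress and survival signalling. To change the pattern, however, infection would have to block a substantial part of the doxorubicin response or add appreciable death of its own. Vector toxicity is mainly a problem at high doses, roughly hundreds of PFU per cell. Your 20 PFU/cell is modest, the virus does not replicate, and standard E1-deleted vectors lack E1A and E1B, the main viral regulators of apoptosis. Any remaining effect is likely to be small beside the drug's, and within the scatter of three blots. If you later wanted to credit a difference to angiopoietin-1, you would need a matched empty-vector group, but there is little reason to predict one from the virus here.

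The straightforward expectation therefore holds. Relative to actin, the 17/19 kDa cleaved caspase-3 bands should be low in untreated cells, markedly raised with doxorubicin alone, and raised to about the same level with angiopoietin-1 virus plus doxorubicin.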